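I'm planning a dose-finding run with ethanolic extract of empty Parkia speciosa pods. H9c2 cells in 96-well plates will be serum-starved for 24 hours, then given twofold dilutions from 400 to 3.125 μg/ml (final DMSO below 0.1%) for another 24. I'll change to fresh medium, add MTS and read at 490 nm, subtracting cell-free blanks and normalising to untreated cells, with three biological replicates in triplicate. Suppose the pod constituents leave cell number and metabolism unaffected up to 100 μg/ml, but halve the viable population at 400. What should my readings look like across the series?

MTS absorbance reflects reduction of the tetrazolium to formazan, so the ratio of treated to untreated wells follows viable cell number provided that activity per cell is similar and nothing else differs appreciably between them.

One difference is DMSO, which the untreated cells lack, so any solvent effect would not cancel on normalisation. However, concentrations below 0.1% are normally well tolerated by H9c2 cells, and substantial losses generally require roughly ten times that or more. Serum starvation is unlikely to close that gap, and is itself shared by the controls. A matched vehicle well would document this, but the expected curve is unchanged.

The other difference is the extract's own chemistry. Pod polyphenols can reduce MTS directly and contribute colour, neither of which a medium-only blank would subtract. With the extract still present, this could conceal real toxicity at the top dose. Here, however, the medium is replaced before MTS is added. A rough carryover of a few per cent leaves only around 10 μg/ml of crude extract from the highest dose, of which only part is reducing material, plus whatever adheres to cells and plastic. To hide the loss, that residue would have to generate as much colour as half the control cells. A small upward bias is much more plausible, and cell-free wells taken through the same dosing and medium change would measure most of it.

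The blank-corrected readings should therefore stay near 100% of untreated at 3.125, 6.25, 12.5, 25, 50 and 100 μg/ml, then fall to about 50% at 400 μg/ml. The 200 μg/ml value will probably lie between them, although the supposition does not fix it. For example, a corrected control absorbance of 0.8 would give about 0.8 across the plateau and about 0.4 at the top dose, supporting concentrations up to 100 μg/ml for subsequent 24-hour treatments.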